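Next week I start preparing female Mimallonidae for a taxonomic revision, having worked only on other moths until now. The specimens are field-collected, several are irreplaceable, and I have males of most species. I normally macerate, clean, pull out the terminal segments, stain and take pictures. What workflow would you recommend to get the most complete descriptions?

Bring the camera in straight after maceration. These females may carry loose setae, seemingly left by males, in pouches flanking the papillae anales. They resemble dirt, and simply pulling out the segments can spill most of them.

Examine and photograph both surfaces of the withdrawn tip before you brush or flush anything. Then extend it little by little, keep what falls from each side, and rephotograph. Compare those setae with the ones your males shed, using separate tools. This precaution is untested, but your before-and-after pictures will reveal any loss.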